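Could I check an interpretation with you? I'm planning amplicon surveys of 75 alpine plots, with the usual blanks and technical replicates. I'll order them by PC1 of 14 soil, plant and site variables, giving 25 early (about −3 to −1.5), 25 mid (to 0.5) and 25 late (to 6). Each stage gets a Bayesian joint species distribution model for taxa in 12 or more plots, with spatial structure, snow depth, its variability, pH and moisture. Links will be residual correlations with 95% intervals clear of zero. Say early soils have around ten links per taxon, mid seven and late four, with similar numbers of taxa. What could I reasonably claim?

The stages share plot number, model and prevalence threshold, and have similar numbers of taxa, so the decline cannot simply reflect fewer samples or available partners. They do differ in breadth, spanning about 1.5, 2 and 5.5 PC1 units. Any successional variation that the covariates miss remains in the residuals, and that error will not cancel between stages.

Its direction matters, however. A wider gradient generally makes more taxa rise and fall together, adding links. The late group is almost four times as wide as the early one yet has the fewest links, so this effect would tend to understate the decline.

Detectability could work the other way. If late taxa have fewer reads or more zeros through turnover, their intervals will widen. This would need to remove about 60% of links to explain the result. Requiring presence in at least 12 of 25 plots, with similar numbers of taxa qualifying, limits that disparity, and nothing given suggests one so large. Comparing prevalence, read counts and interval widths would reveal it.

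The reasonable claim is that detectable residual associations among common taxa decline along the inferred successional gradient, from about ten to four per taxon, after accounting for space and the measured environment. Unequal stage widths should be reported, but are unlikely to have created this trend, and adding within-stage PC1 as a covariate is a useful sensitivity check. The links describe covariation, including shared responses to unmeasured conditions, so the claim should stop short of saying that organisms interact less.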